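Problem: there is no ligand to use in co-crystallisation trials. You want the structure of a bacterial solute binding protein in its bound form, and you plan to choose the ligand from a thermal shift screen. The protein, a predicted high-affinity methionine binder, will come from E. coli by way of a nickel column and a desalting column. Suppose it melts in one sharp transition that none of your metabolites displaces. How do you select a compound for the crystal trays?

Action: retest the protein after exhaustive dialysis before selecting or excluding anything. Choosing the largest of several negligible shifts amounts to choosing noise, and abandoning the panel may discard the true ligand.

Background: tight binders of common metabolites can look inert after standard purification, yet gain around 10 °C with their ligand after extensive dialysis. This rests on little evidence, principally one arginine-binding protein made in E. coli, so treat it as a risk for a methionine binder. Ligand picked up in the host could be responsible, as could residual imidazole or nickel. In theory, surplus ligand should stabilise an occupied protein too, but do not skip dialysis on those grounds.

1. Dialyse the protein four times in succession against fresh buffer, agitating strongly throughout. Allow a few days and some loss of material. Four rounds are a working choice and do not guarantee a response.
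2. Repeat the screen, keeping methionine and all the original metabolites. Each well takes 20 µL of 20–40 µM protein, 2 µL of 5× SYPRO Orange and 2.5 µL of 10–20 mM compound, giving roughly 1–2 mM.
3. Subtract the melting temperature of the dialysed protein alone from each result, and shortlist compounds that add more than about 2 °C.
4. If the shortlist is empty, consider unfolding by dialysis into 6 M guanidine hydrochloride, followed by two consecutive dialyses to refold. Active protein can be recovered this way, but the benefit is unproven. Require a cooperative melt before screening it, since misfolded protein also gives false negatives.
5. Measure the shortlisted compounds and their relatives by isothermal titration calorimetry. Do not rank them by shift, which reflects affinity poorly.

Decision: set up trays with a compound that calorimetry confirms. If the protein never responds, record its ligand as unassigned and broaden the panel before attempting a complex.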